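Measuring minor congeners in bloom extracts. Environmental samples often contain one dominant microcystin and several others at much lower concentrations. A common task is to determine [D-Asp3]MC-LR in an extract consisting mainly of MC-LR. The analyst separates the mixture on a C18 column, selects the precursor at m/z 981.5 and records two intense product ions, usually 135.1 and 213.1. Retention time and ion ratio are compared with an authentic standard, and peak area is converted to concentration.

Agreement with a standard establishes identity only if competing compounds would behave differently. Here, isomers lacking a methyl group on the Adda backbone may elute almost simultaneously and form the same two products. Their signal is then counted as analyte. With equal responses, the fractional bias equals their amount divided by the analyte's, so it matters most when the analyte is scarce.

The remedy is to measure fragments whose masses depend on where the methyl is missing. Quantitation uses 981.5 → 539.3, and qualification uses 375.2, supported by 599.4. The interfering isomers give 553.3, 361.2 and 585.3 instead, and these should be monitored alongside. [Dha7]MC-LR shares the quantifier and must be separated chromatographically. It elutes approximately with MC-LR, slightly after the analyte. Because the selective ions are weaker, they need their own quantitation limits.

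The typical abundance of these interferents is not well established. Analysts should therefore calculate concentrations in real extracts from 539.3, 375.2 and 135.1 separately. Agreement between the first two, with an excess in the third, suggests hidden isomers.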